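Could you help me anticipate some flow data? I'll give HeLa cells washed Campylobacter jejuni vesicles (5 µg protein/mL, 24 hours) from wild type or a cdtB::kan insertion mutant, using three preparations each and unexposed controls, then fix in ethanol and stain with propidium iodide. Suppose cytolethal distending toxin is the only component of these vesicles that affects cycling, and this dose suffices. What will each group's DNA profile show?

Let's start with what propidium iodide reports: nucleic acid per particle. With RNase treatment, we get G1 cells at 2N, G2/M cells at 4N and S phase between them. CdtB damages DNA, triggering the checkpoint that blocks mitosis. HeLa cells have a weak p53-dependent G1 checkpoint, and 24 hours is about one cycle, so most intoxicated cells have time to reach that block.

What else could give us 4N? Two G1 cells stuck together could, but pulse width gating removes them, and any DNA carried by vesicles is negligible beside a nucleus. Could the insertion mislead us by also reducing downstream cdtC expression? It might, but losing CdtB already abolishes the activity, so our prediction holds. Without active toxin, we should simply see cycling cells.

So we expect unexposed controls to show a dominant G1 peak, with roughly 50–60% in G1, 20–30% in S and 15–20% in G2/M. The cdtB::kan vesicles should give essentially the same profile. Wild-type vesicles should deplete G1 and markedly enlarge the 4N peak across all three preparations, perhaps with some late S accumulation and a little sub-G1 material. We would report that as G2/M arrest, since DNA content alone cannot separate G2 from mitosis.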